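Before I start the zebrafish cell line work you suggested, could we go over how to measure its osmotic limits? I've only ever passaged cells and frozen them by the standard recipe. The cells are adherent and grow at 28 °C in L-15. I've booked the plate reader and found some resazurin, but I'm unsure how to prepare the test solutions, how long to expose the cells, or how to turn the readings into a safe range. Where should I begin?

Begin with one broad trial in which you expose cells for ten minutes, return them to medium and measure survival the next day.

1. Seed two 96-well plates to reach about 70% confluence, filling the edge wells with buffer.
2. Dilute L-15 (roughly 320 mOsm/kg) with sterile water to 10, 25, 50 and 75%. For shrinkage, make 0.2, 0.4, 0.6, 0.8 and 1.0 M sucrose in L-15, and a matching series with about 0.12, 0.25, 0.40, 0.56 and 0.75 M added NaCl. Measure the osmolalities, because concentrated sucrose runs higher than its molarity suggests.
3. Treat six wells per solution at 28 °C, including identically handled L-15 controls and cell-free blanks on each plate. Pipette gently down the wall.
4. Restore complete medium for 24 hours, without added CO2.
5. Add resazurin to about 44 µM for two to four hours, then read fluorescence at 560 nm excitation and 590 nm emission. Include a cell dilution series to confirm the signal is linear.
6. Subtract blanks, divide by the controls and plot against log osmolality.

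Your safe range is where recovery stays above about 90%. Sucrose can be harsher than salt on attached endothelial cells, but that may not hold for your line, so compare the two curves and take the stricter shrinkage limit. Repeat on three separate days with extra points near each edge, and match the exposure to your intended cryoprotectant steps. Look at the wells before and after treatment, since resazurin can't distinguish detachment from death. If controls lose cells too, coat the plate and use a gentler exchange.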